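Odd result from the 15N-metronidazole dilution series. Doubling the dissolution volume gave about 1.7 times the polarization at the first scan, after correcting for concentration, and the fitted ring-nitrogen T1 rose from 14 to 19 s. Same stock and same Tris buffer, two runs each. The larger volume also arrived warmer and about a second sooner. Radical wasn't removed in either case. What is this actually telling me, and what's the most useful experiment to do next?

Most likely, residual radical is relaxing the nitrogen, and diluting it preserves more polarization on the way to the magnet. The solid-state polarization should have been the same, so the gain arose during or after dissolution.

Your relaxation rate fell from 0.071 to 0.053 per second. If that is entirely due to halving the radical concentration, the radical-free T1 would be about 30 s. However, that difference gives only about a 1.45-fold gain over a 20 s transfer, for example, and arriving a second sooner adds about 7%. Any remainder could be stronger relaxation at low field, though two runs each cannot establish that.

The most useful next experiment is to keep the larger volume and double the radical concentration in the final solution by adding it to the dissolution buffer or receiver. Hold temperature, pH, transfer time and flip angle fixed, and alternate three spiked runs with three controls. I would read the result this way:

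1. If T1 returns to about 14 s and most of the gain disappears, the radical is responsible. Use less, quench a nitroxide with ascorbate, or remove trityl with a fast anion-exchange cartridge.

2. If little changes, temperature is the next suspect, because faster tumbling usually lengthens this T1. Preheat the receiver and compare both volumes at the same measured temperature.

3. If neither matters, suspect trace metals or drug self-association, both of which dilution reduces. Try 0.1 mM EDTA, then a lower drug concentration. Check the delivered pH too, since Tris shifts by about 0.03 units per degree. Nicotinamide's ring T1 can keep lengthening far above its pKa, though not in every lab, so if you are observing metronidazole's unsubstituted ring nitrogen, test a few higher pH values, watching for decomposition.

If T1 responds but the initial signal doesn't, the smaller volume may be melting the sample too slowly, so check for incomplete dissolution and verify the delivered concentration by UV.

Meanwhile, use a magnetic carrier for transfer. Also remember that 1.7 times the polarization at half the concentration is about 15% less signal per millilitre, so removing the radical should serve you better than further dilution.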